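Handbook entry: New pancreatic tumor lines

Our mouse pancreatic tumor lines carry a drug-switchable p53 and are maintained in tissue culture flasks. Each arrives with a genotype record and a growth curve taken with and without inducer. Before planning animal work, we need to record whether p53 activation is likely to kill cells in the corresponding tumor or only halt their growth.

1. Seed each line within Matrigel and on plastic. Base the killing assessment on the gels, since monolayers can show only arrest even when tumors undergo apoptosis.
2. Give both formats inducer or vehicle, so each has its own baseline.
3. At 72 hours, score live and dead cells in place, because harvesting may lose dead ones.
4. Require increases in both dead fraction and cleaved caspase-3, since death alone does not identify apoptosis.
5. Check whether the formats disagree. This precaution derives from one mouse lung model, and experience elsewhere is mixed.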